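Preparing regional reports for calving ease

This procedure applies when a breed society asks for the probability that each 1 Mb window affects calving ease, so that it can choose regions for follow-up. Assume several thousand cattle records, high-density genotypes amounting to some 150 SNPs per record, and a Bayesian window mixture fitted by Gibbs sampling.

With this many SNPs per record, a common-variance model includes nearly all windows for simulated cattle traits whose common causal variants occupy only a tenth. The excess very likely reflects fitted noise. Every window's probability depends on the overall included proportion, P, so settle that first.

1. Simulate a few traits with known P on the society's genotypes and record count, because only a known answer exposes inflation.
2. Prepare an evenly spaced panel of about twelve SNPs per record. Set SNP inclusion within included windows to min(1, 10/m), where m is the window's SNP count. This recovers P better than 2/m.
3. Fit both panels with a common variance. Window-specific variances can suppress windows without excluding them, leaving P near its start.
4. Start from 0.04 and 0.4 and judge by recovery, since chains can share a wrong answer.
5. If only the sparse panel passes, fixing its estimate at full density might give usable probabilities. Try this first, checking against true-P runs on the simulated traits before reporting.
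6. If the full panel passes, report its probabilities directly. If neither passes, give the society probabilities under several assumed values of P.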